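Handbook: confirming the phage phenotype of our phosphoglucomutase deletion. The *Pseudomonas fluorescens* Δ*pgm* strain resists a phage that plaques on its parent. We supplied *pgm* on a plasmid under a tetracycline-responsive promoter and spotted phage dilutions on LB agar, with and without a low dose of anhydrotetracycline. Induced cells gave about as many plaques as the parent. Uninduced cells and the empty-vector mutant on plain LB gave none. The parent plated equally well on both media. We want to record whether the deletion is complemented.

1. Record the deletion as complemented, because expressing *pgm* restored plaquing to the parental level.
2. Note which inducer was used. Rescue on induction is ambiguous when the inducer is a sugar, which can itself reverse a sugar-metabolism defect. Anhydrotetracycline is not a sugar, and both plates share the same base medium, so the usual induced versus uninduced reading holds.
3. Report efficiency of plating as the complemented strain's titer divided by the parent's titer on the same medium, so that readers can see how complete the rescue was.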